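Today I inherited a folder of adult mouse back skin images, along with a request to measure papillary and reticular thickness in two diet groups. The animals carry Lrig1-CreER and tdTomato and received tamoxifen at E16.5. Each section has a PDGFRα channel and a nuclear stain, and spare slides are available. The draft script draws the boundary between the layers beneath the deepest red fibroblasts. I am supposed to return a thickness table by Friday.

Before running anything, I need to ask whether red really ends where papillary dermis ends. With efficient induction, it does not. I should expect plenty of labelled dermal sheath cells, labelled reticular fibroblasts and an occasional Sca1+ cell among the adipocytes. The script could absorb the whole reticular layer into its papillary measurement. Sparse induction would not rescue it, since that marks mainly arrector pili and dermal papilla.

I will therefore draw the layers from tissue structure with the red channel hidden, using skin matched for hair cycle stage. Then I will calculate red PDGFRα+ cells over total PDGFRα+ cells for every compartment and animal, keeping the sheath apart. I will also ask for the pilot litter's counts, since the dose cannot tell me the efficiency.

Mice with reticular label stay in. Uninduced skin can test leakiness, and Sca1 on the spare slides can help identify the deep cells.

There is little evidence on how large the reticular fraction should be, so I will report my measured values beside the thicknesses.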